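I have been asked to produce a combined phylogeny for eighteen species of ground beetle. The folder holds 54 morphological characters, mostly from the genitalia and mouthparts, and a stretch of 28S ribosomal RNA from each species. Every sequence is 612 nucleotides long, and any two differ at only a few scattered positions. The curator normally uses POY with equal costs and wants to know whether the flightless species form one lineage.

Does combining ribosomal data with morphology call for any special preparation here? It does when sequence lengths vary. Direct optimization chooses the alignment and tree together, so where gaps have several plausible placements, nucleotides can slide to suit the morphological tree and conceal molecular disagreement. With such data I would fix the positions supported by secondary structure and leave only the ambiguous regions free.

These sequences, though, are all 612 nucleotides long and differ only by isolated substitutions. They already line up base for base. Sliding a stretch would cost an insertion and a deletion with essentially nothing to gain, so morphology has no competing alignments to choose among. Folding the RNA would give me the same columns.

I will therefore run the curator's usual analysis, searching sequences and morphology together with equal costs and a morphological weight of one. I will report Bremer support and, as always, look at each partition's own tree for disagreement. Then I can read off whether the flightless species group together.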